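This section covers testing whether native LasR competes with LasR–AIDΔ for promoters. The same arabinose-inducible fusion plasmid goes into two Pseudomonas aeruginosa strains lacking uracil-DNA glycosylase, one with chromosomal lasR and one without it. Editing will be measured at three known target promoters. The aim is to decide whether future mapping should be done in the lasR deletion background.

1. Schedule the comparison for 24 h of induction, and do not add days to widen the gap between strains. LasR–AIDΔ editing in glycosylase-deficient P. aeruginosa crests at about that time and is weaker after further passages. A late comparison risks judging competition from two diminished signals.
2. Start three independent cultures per strain in selective LB, shaking at 37 °C. At an OD600 of 1.0, add 0.4% arabinose and 20 μM 3OC12-HSL, then dilute fivefold into fresh inducing medium every 12 h. Identical handling keeps the strains comparable.
3. On the first run, keep pellets at 12, 24, 36 and 48 h and Sanger-sequence bulk PCR products of the detectably edited promoters. The two backgrounds need not share a time course, and a timing difference could be mistaken for competition.
4. Find each strain's earliest time of maximal editing. Count a drop as real only if it exceeds the spread among replicates.
5. If both strains peak at 24 h, choose the background from that comparison. Otherwise, compare the full curves and choose the background with higher peak editing.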